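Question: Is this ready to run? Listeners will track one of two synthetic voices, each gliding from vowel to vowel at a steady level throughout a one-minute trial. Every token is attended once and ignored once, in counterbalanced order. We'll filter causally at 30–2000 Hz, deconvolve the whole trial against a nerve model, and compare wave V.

Best answer: Practice effects might worry some readers, but counterbalancing covers those.

Seeking a small, early response beneath larger, slower ones does call for care, because deconvolution can mix them. With ordinary narration, even 500 ms pauses evoke attention-dependent cortical responses that smear across zero lag, so the EEG must be zeroed during either talker's long silences.

That problem needs the sound to stop and resume. Your voices continue throughout the trial, and masking is unnecessary for stimuli without long gaps. You also already use identical material in both roles.

Run it as written. Keep all the EEG, correct for the model's latency, and compare the maxima at 4–9 ms.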